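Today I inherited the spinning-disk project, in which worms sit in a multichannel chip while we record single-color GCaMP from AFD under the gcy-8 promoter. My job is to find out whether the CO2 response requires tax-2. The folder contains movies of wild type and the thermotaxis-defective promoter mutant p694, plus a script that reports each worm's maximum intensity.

Whatever the microscope, I cannot treat p694 as a null just because behavior fails. It boosts AFD's late rise, which the null ot25 lacks, although both retain some response. I will cross our GCaMP into ot25 and image all three genotypes. Since gcy-8 is weaker in the null, I must genotype faint worms, expose longer, match the wild-type settings, and check that a normal signal would clear the noise. Maximum intensity mostly captures the removal spike, so I will calculate (F − F0)/F0 separately for dip, rise, and spike, taking F0 before onset for the first two and just before removal for the third.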